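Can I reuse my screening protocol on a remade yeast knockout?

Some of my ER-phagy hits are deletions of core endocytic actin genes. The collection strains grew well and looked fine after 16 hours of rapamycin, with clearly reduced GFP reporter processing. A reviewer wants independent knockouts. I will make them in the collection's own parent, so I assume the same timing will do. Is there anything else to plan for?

Plan for the remakes to die. Using the same parent won't reproduce any suppressors your collection strains accumulated, and good health despite a severe actin-patch deletion suggests they have some. Fresh end3Δ cells, for instance, die extensively during overnight rapamycin. Harvesting more won't help, as dying cells distort reporter processing.

The evidence is qualitative and collection copies vary, so check yours. Plate old, new and parental strains at permissive and high temperatures, and suspect suppression if only the new ones are sensitive. Then stain for death early and late in treatment. Survivors can keep your timing.

For the rest, offer the reviewer acute inactivation with a short assay, since inhibitors can also kill overnight. Pretreat for 90 minutes with 250 µM CK-666 for Arp2/3, or 250 µM auxin for degron strains, and verify inactivation. Add 200 ng/mL rapamycin and count the share of Atg11 puncta with Atg40 at zero and three hours. A defect weakens the usual tripling. Include solvent and no-degron auxin controls, show degradation defects in milder mutants, and test selectivity with Pho8Δ60.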